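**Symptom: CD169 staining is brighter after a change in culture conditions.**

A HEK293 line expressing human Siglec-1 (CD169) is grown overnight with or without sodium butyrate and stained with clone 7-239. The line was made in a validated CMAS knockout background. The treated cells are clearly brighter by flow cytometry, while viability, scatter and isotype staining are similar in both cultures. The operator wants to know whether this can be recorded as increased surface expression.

**Likely cause:** The treated cells carry more surface Siglec-1.

**Reasoning:** A brighter 7-239 signal is ambiguous when samples differ in sialylation, as they do before and after neuraminidase. Sialic acids on the same membrane engage Siglec-1 and hinder this clone, so removing them raises staining without adding receptor. Such comparisons call for clone 7D2, which is much less affected.

These cells, however, lack CMAS, the enzyme that makes the activated sialic acid used by sialyltransferases. Neither culture can sialylate its surface, so butyrate has no masking to relieve. The ordinary reading of the stain holds.

**Action:**

1. Stain equal numbers of cells with the same titrated, saturating concentration of 7-239, and acquire them at identical settings.
2. Gate on live single cells and subtract each culture's background from its median fluorescence.
3. Divide the corrected butyrate value by the corrected control value.
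4. Repeat with independent cultures and report the ratio as the fold change in surface expression.

You do not need an enzyme control or a second clone.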